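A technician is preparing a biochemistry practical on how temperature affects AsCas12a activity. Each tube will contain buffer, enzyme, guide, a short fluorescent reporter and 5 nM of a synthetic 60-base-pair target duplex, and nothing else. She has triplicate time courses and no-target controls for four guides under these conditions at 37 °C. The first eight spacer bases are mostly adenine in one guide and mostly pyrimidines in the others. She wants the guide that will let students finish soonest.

Question 1. Most people would first compare the existing curves and take the quickest guide. When would that be a poor choice?

Answer. It can fail when the target must be found amid abundant unrelated double-stranded DNA. Cas12a then loses time at decoy sites, where a PAM lies next to a match to the seed, the eight spacer bases nearest the PAM. The delay can differ severalfold between guides whose decoys are equally common, so neither clean curves nor decoy counts identify the winner. Seeds rich in purines and low in GC are generally affected least, and pyrimidine-rich seeds, particularly those with much uracil, are affected most. One would then shortlist by composition and time the candidates in the background DNA.

Question 2. Should the technician favor the adenine-rich guide for that reason?

Answer. No. The only double-stranded DNA in her tubes is the target itself. The reporter is there to be cut after activation and supplies no pool of double-stranded decoys. Resistance to background therefore offers her no advantage, and her curves were recorded in the same mixture that the class will use. The adenine-rich guide should win only if it is actually fastest. Adding background DNA would test a condition that the students will never meet.

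Question 3. How should she make the choice?

Answer. She should use the ordinary comparison. First, she confirms that all four guides were run at the same enzyme, guide, target and reporter concentrations. Second, she subtracts each guide's no-target control from its curves. Third, she checks that each curve reaches a clear plateau and reads the time at half that fluorescence. Fourth, she averages the three half-times and looks at their spread. She then takes the guide with the shortest reproducible half-time and a low control signal, whatever its seed. Finally, she runs it at the lowest and highest class temperatures to make sure that the measurements fit within the session.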